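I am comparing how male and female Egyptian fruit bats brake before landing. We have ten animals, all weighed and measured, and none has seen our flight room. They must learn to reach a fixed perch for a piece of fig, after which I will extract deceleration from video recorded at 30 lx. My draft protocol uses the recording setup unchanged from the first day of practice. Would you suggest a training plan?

Matching practice to recording conditions is standard, and its weakness appears when those conditions are nearly dark, since inexperienced fruit bats may then fail to learn where the perch is. You record at 30 lx, which lets them see the layout, so keep your protocol. Allow free flight until they discover the fig, then release them from different places, with three minutes of rest after landings. Collect braking data once an individual scores 80% on two days in a row. No separate lighting stage is needed.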